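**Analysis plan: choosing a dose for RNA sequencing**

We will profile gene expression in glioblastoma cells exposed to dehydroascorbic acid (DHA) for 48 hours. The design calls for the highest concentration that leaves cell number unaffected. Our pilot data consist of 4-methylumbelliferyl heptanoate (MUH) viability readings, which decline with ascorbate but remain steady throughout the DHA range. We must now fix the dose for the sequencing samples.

MUH fluorescence follows cell number only when esterase activity per cell is constant. It can overlook a substantial DHA effect, so simply taking our top dose could mean sequencing growth-inhibited cultures as though they were unaffected.

We will therefore rerun the pilot, fix the wells immediately after the MUH reading, and stain their protein with sulforhodamine B. Matching wells will be counted. After subtracting assay blanks and scaling to untreated controls, we will select the highest dose that preserves both protein and counts, even if MUH would permit a higher one.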